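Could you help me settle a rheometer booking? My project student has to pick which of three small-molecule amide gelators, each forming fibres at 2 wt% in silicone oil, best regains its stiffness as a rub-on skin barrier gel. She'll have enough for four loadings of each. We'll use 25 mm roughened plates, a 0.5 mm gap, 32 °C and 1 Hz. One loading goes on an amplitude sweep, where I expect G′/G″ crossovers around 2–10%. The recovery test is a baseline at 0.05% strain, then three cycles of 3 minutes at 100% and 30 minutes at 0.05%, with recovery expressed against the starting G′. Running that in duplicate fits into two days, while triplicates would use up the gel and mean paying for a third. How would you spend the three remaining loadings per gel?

The recovery test first has to break each network and then measure it without further damage. A strain of 100% is ten to fifty times the expected crossover, so all three gels should yield, while 0.05% is at least fortyfold below it and probably linear. The amplitude sweeps will test both expectations. Wall slip could imitate breakdown and rapid recovery, but the roughened plates already address that. Drying is negligible for a nonvolatile silicone oil at 32 °C, and incomplete recovery after 30 minutes would be a useful result for a skin product.

The harder issue is whether the breakdown represents rubbing. At 1 Hz, 100% strain gives a peak shear rate of about 6 per second and moves the plate rim only 0.5 mm each way. Rubbing at an assumed 10 cm per second across a 0.1 mm film gives 1,000 per second. Small-molecule fibre networks can reconnect readily when only their junctions are disturbed, yet recover poorly once the fibres are broken or aligned. The three gelators need not respond alike, so there is a risk that the ranking changes under harsher shear. An identical third run would improve precision without revealing this.

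That check needs no fresh loading, because it can follow the final cycle, once the planned data are recorded. Adding it to one run per gel costs a little over an hour and a half in total, which is worth a slightly longer session.

Two days is therefore the better booking, with fairly high confidence. Spend two loadings per gel on the recovery test as written, ending the second with about 30 seconds of steady shear, at the highest common rate that keeps the samples in the gap, and another 30 minutes of recovery. Keep the last loading in reserve, paying for a third day only if the leaders cannot be separated or the harsher step changes the winner.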